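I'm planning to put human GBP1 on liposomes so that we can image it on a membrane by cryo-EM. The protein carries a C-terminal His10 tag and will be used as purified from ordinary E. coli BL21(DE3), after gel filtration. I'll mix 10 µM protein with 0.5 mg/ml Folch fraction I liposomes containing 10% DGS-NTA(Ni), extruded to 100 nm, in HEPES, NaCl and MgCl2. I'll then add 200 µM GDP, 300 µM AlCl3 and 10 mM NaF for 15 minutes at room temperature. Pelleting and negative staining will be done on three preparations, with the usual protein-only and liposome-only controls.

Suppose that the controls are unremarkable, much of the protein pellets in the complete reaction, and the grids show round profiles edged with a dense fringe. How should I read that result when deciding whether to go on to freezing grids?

Round, fringed profiles could be misleading with farnesylated GBP1, because GDP and aluminium fluoride can drive it to assemble around its own lipid tails, giving particles that pellet and resemble small coated vesicles. Results differ between labs, though, on whether free particles or membrane coats predominate when liposomes are present. Your protein comes from ordinary BL21(DE3), which has no farnesyltransferase, so that route is closed. You should expect it to dimerize on activation, but dimers would neither pellet with liposomes on their own nor look like 100 nm vesicles.

Aluminium, fluoride and magnesium can form precipitates, and multivalent cations can clump acidic Folch lipids. With your controls in the same reaction buffer, though, salt deposits, damaged vesicles or aggregated protein should have appeared there. Free nickel could cluster His10 tags only in the complete mixture, but yours is held by NTA, and you have no EDTA, imidazole or reducing agent listed to disturb it. Such clusters would also be a poor explanation for a fringe following a round edge.

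The amounts fit a real coat. Your lipid is roughly 0.6 mM, giving about 30 µM outward-facing nickel lipid for 10 µM protein. If all the protein bound, each molecule would have only about 20 square nanometres of membrane, so a dense fringe with some protein left in the supernatant is just what I would expect. The tag also sits at the end that normally carries the farnesyl group, which should favor a sensible orientation.

Because His10 binds nickel lipid with or without nucleotide, the pelleting shows tethering and does not by itself establish activation or native membrane recruitment. That is no obstacle to your aim of imaging the protein on a membrane, and its conformation and packing are things cryo-EM will show much better than stain.

I would read the result, with good confidence, as GBP1 densely coating your liposomes. Go ahead and freeze grids.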